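Knocking down PIP5Kα and PIP5Kγ together in MCF10A cells lowers the phosphatidylinositol (PI) measured per sample, without a significant loss of viability. PI is the usual denominator in phosphoinositide mass spectrometry, so reading a flat PIP2/PI ratio as compensation risks missing a real loss of PIP2. Be alert whenever you suppress lipid-making enzymes for days and normalize to a lipid in the same pathway.

If PI per cell falls, every ratio to PI is inflated. A 20% fall would completely hide a 20% PIP2 loss and make unchanged PIP look 25% higher, as though substrate were accumulating. Tight replicates and internal standards do not remove this bias. Why measured PI falls is unknown. Each cell may hold less PI, or there may simply be fewer cells on the dish, which would leave the ratios valid.

Examine PI before interpreting any ratio. In at least three matched experiments, correct PI against its internal standard alone and compare treated and control cultures. Accept PI as the denominator only if the confidence interval excludes a shift that would change your conclusion.

If PI fails this check, try an independent measure of input, but test its precision. In this double knockdown, a 20% change in phosphoinositides is hard to detect without PI normalization, and total protein, a loading-control protein and other phospholipids all fail to restore enough precision.

Acute inhibition is a workable alternative, though not known to be better than double knockdown. Run a 30-minute inhibitor dose series against vehicle, recheck PI, and confirm with a second compound. The PIP5K inhibitors CRT349 (half-maximal for PIP2 at roughly 30 µM) and CRT630 (up to 10 µM) lower PIP2 and raise PIP while PI stays stable. Avoid 30 µM CRT630, which raises PI. Both compounds also reduce EGF receptor phosphorylation, which confounds PIP3 readouts.

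In the same cells, knocking down or knocking out just one isoform does not lower PI, although PIP5Kγ knockdown briefly raises it during EGF stimulation. The PI fall and the noisy substitutes may recur with other cells, enzymes or workflows, so check PI for each new perturbation.

Where PI is stable, keep the ratio for its precision, and consider compensation if PIP2 is maintained. Where you cannot establish that and no substitute is precise enough, report the result as undetermined and move to acute inhibition.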